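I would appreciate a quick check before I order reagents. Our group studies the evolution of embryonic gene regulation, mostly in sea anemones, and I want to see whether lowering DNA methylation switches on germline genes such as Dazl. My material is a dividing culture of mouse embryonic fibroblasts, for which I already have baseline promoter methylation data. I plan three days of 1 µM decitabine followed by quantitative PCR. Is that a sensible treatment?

Yes, order the decitabine. Comparing several inhibitors first matters when you dose embryos of animals such as anemones or worms, where drugs of this class can be very toxic yet barely demethylate. Your fibroblasts are dividing mouse cells, the kind of material in which this treatment is routine.

Add fresh drug each day, keep the cells growing, and run vehicle controls in at least three independent cultures. On collection, check survival and promoter methylation as you normally would, then compare transcript levels using stable reference genes.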